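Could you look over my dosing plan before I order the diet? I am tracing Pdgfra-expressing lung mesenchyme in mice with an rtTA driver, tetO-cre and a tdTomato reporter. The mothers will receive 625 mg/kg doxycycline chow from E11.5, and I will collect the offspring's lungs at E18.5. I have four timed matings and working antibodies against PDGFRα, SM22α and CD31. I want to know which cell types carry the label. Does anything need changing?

Go ahead with the chow. Feeding the mother becomes a concern when labeling must start after delivery, because newborns do not eat pellets and probably get too little doxycycline from milk. That is when pups need their own injection. Your entire window, E11.5 to E18.5, falls within pregnancy, when the drug crosses the placenta and maternal chow alone is effective.

Replace the ordinary diet at E11.5, confirm that the females are eating, and continue until collection. Keep one pregnant female on ordinary chow to supply embryos of the same genotype, which should have only rare labeled cells.

Measure efficiency as the fraction of PDGFRα-positive cells that carry tdTomato. Then measure fate separately, as the fraction of tdTomato-positive cells carrying each differentiation marker. Keep CD31 in the panel, since embryonic induction with this driver can label a small endothelial population. When you write it up, describe the labeled cells as those that expressed the driver during the feeding period, together with their descendants.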